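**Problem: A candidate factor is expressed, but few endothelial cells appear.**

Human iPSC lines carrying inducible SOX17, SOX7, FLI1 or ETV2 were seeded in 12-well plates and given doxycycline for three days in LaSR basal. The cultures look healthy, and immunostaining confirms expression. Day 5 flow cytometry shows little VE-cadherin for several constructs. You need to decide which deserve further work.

**Possible cause:** Unpassaged culture or an unsuitable base medium can conceal activity. Replating can raise SOX17 conversion about tenfold. Even without passaging, plain DMEM/F12 can move ETV2 from roughly a third of cells to nearly all.

**Remedy:** Complete steps 1 and 2 for every factor before ranking. The amounts are SOX17 starting points.

1. **Vary the base medium.** Induce in LaSR basal, mTeSR and plain DMEM/F12, with growth factors and maintenance medium fixed. Leave insulin out of DMEM/F12, as it reduces ETV2 conversion. Start at about 10% confluence, with near-confluent wells for comparison.
2. **Replate from each medium on day 2.** Use Accutase and seed about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and doxycycline. Bracket that density, and retain undisturbed and uninduced wells.
3. Compare three, four and five days of induction, expecting a smaller gain. Titrate doxycycline, including 500 ng/mL and above.
4. Score VE-cadherin, CD34 and CD31 separately. If CD31 lags after replating, add 25 ng/mL FGF2 from day 2.
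5. Compare maintenance media. E8 may give better conversion than TeSR.
6. Calculate yield per starting cell as (positive fraction × cells harvested) ÷ (fraction of the day 2 suspension replated × starting cells). Use 1 as the replated fraction for undisturbed wells.
7. Verify hits in a second line, and check acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.

**Limits:** Evidence for replating comes chiefly from one SOX17 line, and other lines or factors may not benefit. Passaging changes density, contacts, matrix and ROCK inhibition together, and may select converting cells. To isolate density, replate sparsely and densely under otherwise identical conditions. Set aside an expressed factor once it remains low across media, densities and induction lengths.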